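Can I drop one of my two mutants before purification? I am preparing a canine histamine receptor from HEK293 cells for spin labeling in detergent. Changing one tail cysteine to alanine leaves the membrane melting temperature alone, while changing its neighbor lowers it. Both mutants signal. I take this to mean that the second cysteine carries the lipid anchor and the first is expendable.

Best answer: Keep both, because those curves cannot tell you where the lipid is. The apparently expendable cysteine could be the palmitoylated one, with its loss becoming costly only after solubilization. The other substitution could hurt in membranes and hardly matter in micelles. Evidence for such reversals is narrow, so test your own receptor without assuming either order.

Make small preparations of both mutants and wild type in your final detergent, holding ligand and cholesteryl hemisuccinate constant. Warm them to about 40–42 °C, adjusting so that wild type loses measurable activity, and put timed samples on ice. Assay G protein activation with roughly 20 ng each, subtract background, and divide by the starting value. Choose the mutant that retains more.

To find the anchor, submit all three for tandem mass spectrometry after trypsin or chymotrypsin digestion, looking for cysteine plus 238.23 Da. Ask the facility to skip reduction and alkylation, since reductants can strip palmitate. A negative result is inconclusive. Preserve any mapped site, and check your choice under the actual labeling and measurement conditions.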